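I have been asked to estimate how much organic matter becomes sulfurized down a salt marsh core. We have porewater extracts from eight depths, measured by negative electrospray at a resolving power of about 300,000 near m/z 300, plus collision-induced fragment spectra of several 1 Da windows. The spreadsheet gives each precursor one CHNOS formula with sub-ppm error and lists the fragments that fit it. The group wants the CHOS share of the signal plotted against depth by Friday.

Only fragments that fit are listed, so nothing in this spreadsheet could ever disagree with a formula. Yet our peaks are about 1 mDa wide. A symmetrical CHOS peak could include P-, Cl- or F-containing ions, and I would plot them all as sulfur.

I need the raw lists, including unassigned peaks. After recalibrating on CO₂ and H₂O losses, I will subtract every measured product mass from every singly charged precursor in its window. I will compare the differences, initially within ±0.2 mDa, against negative-mode reference losses that include phosphorus and halogens. Before filtering anything, I will separate matches that fit each formula from those that contradict it.

If P, Cl or F losses recur more than decoy losses do, even as I vary the tolerance, I will reassign that peak with those elements and seek ³⁷Cl or higher-resolution confirmation. Finding ³⁴S would not clear it.

Evidence for such overlaps is limited, and matches cannot apportion signal. I will plot the profile with and without flagged peaks and label unfragmented masses as untested.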